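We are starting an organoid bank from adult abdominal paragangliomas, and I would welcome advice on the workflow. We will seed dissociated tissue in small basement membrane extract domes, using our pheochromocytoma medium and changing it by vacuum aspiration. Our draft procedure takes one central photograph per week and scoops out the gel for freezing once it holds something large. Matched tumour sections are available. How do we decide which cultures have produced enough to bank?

First find out where your organoids grow. In the closely related pheochromocytoma, they can develop on the floor beyond the gel after roughly a fortnight. Cells remaining inside form a network that condenses into one large mass of unknown role. Scooping could bank that mass and abandon the organoids. The evidence is limited and may not transfer to paraganglioma, so let your images decide.

Replace the central photograph with a 4× scan of the entire floor and gel depth, taken at seeding and weekly. Mark the starting gel boundary. Using a fixed size cutoff, count new organoids outside and inside it separately, and divide by viable cells seeded. Log condensed masses apart from yield.

Replace the vacuum with gentle hand pipetting from a bare area, checking the removed medium for organoids.

When banking, save the medium and floor washings first, then dissolve the gel and give any mass its own vial. Rescan to check recovery. Compare an aliquot with the tumour for synaptophysin, chromogranin A, SOX10 and nestin, and test whether thawed material regrows.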